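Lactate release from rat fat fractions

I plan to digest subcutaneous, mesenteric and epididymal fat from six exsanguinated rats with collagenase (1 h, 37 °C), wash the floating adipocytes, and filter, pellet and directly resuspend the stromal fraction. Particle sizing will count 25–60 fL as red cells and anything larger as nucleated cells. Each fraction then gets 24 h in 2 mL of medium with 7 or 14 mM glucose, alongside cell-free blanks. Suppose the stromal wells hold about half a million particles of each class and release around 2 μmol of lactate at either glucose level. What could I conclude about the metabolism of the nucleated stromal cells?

Red cells make lactate, so their share is worth estimating. Half a million at about 60 fL occupy only 0.03 μL. At roughly 3–10 mmol of lactate per litre of cells per hour, they would release 2–7 nmol in 24 hours, well under 1% of your 2 μmol. They would need to work around a hundred times faster to matter.

Rat red cells also straddle your 60 fL boundary, so some will be counted as nucleated, as may debris. That could understate the rate per nucleated cell, perhaps substantially, but cannot supply the lactate. A nuclear stain would settle the denominator.

Glucose exhaustion could make the two conditions look alike, but the wells contain 14 or 28 μmol, and this lactate needs only about 1 μmol. Lactate reaches only about 1 mM, which buffered medium tolerates. Both glucose concentrations exceed the half-saturation points of GLUT1 and hexokinase, so a flat response is reasonable.

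You can conclude that the nucleated stromal cells produce essentially all the blank-corrected lactate, at roughly 4 μmol per million counted cells per day, or 170 fmol per cell per hour. That is substantial but plausible glycolytic output, already near its plateau at 7 mM glucose. It is an average for a mixed population in culture, and lactate alone does not tell you how much these cells respire.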